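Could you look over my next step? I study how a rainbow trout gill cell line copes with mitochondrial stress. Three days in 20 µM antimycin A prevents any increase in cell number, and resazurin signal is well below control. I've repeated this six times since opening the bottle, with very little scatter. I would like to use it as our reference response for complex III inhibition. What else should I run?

Repeat the growth assay with your present bottle and two other lots, buying at least one from a different company. Your tight replicates show that the bottle acts consistently, but antimycin is a mixture obtained by fermentation, and micromolar doses may bring out activities beyond complex III. In rat H9c2 cells, arrest can depend on the lot even though oxidative markers look alike. Whether that extends to trout cells is uncertain, and yours could be truly sensitive.

Put a dilution series of each lot and a solvent control into every run, all in the same serum. Follow oxygen consumption in matched wells across the three days. Use nuclear counts and EdU for growth, since resazurin also depends on metabolism. Work out log2(final count/initial count) and plot each lot's difference from solvent individually.

Adopt the reference response if the lots agree wherever respiration is blocked, ideally with support from myxothiazol and a second serum batch. Should one lot shut down respiration throughout yet permit division, you cannot use arrest as the signature of complex III inhibition alone.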